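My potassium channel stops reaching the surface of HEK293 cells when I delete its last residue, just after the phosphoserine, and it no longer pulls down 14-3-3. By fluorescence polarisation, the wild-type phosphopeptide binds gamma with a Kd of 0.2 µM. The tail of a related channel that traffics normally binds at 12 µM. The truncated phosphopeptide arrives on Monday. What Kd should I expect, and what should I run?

Expect roughly 0.6 to 5 µM, or 3 to 25 times the parent's value, which is still tighter than the functional relative. Your cell assays can exaggerate the binding defect because this deletion can also reduce phosphorylation, a step that synthesis bypasses. Few tails support that range, so test it by titrating 10 nM peptide with gamma from 1 nM to 100 µM. Separately, compare phosphorylation using a short kinase reaction and phosphate-affinity gels of cell extracts. If the Kd is below 12 µM, affinity alone cannot explain the lost trafficking.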